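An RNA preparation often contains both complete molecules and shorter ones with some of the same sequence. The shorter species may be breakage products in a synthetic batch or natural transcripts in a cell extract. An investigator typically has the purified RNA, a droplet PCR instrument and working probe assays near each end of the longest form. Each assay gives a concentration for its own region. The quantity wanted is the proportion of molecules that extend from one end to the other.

Most people would make cDNA with random hexamers or oligo(dT) and count double-positive droplets. However, hexamers start copies internally, and oligo(dT)-primed copies may stop early. At around 9 kb, half or more of the intact molecules can be scored as broken. The reverse transcription must therefore be chosen to suit the sample.

**For two regions on purified synthetic RNA,** consider one-step RT-ddPCR, which can approach electrophoresis even at that length.

1. Combine RNA, one-step reagents and both assays, diluting until under 20% of droplets are positive.
2. Form droplets before reverse transcribing and cycling, so that connected regions are confined together.
3. Record the fractions negative for the 5′ assay (q5), the 3′ assay (q3) and both (q0).
4. Calculate linked copies per droplet as L = ln[q0/(q5 × q3)], which discounts chance pairing. The intact share of 3′-bearing molecules is L/(−ln q3).

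**For overlapping cellular transcripts up to about 3 kb,** make continuous cDNA.

1. Extract gently in the cold, aiming for an integrity number above 9.
2. Copy about 500 ng of DNase-treated RNA with SuperScript IV and one gene-specific primer just beyond the most 3′ amplicon.
3. Dilute to under 20% positive droplets. Each 20 µL takes 5 µL cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, primers at 900 nM each and probes at 250 nM each.
4. Partition, seal and cycle. With a fraction f positive for every assay, complete copies per droplet approximate −ln(1 − f). Correct for droplet volume and dilution.

Both routes can make whole RNA appear fragmented, and laboratories disagree for reasons still unknown. Validate the chosen route with full-length DNA, followed by RNA whose integrity is known from electrophoresis. For cellular transcripts, also confirm that knocking down long forms leaves short-form counts unchanged. Neither route verifies sequence outside the span examined.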